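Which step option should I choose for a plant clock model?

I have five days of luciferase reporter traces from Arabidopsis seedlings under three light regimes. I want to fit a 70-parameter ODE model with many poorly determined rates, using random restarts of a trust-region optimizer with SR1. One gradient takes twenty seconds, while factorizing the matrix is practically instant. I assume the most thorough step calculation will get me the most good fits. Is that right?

Accepted answer: Usually it won't. Exact subproblem solving tends to find fewer good fits per gradient evaluation, probably because it trusts SR1's errors, especially unhelpful negative eigenvalues.

Choose the two-dimensional subspace option. It minimizes the same quadratic, within the same radius, using only combinations of the gradient and the pseudoinverse Newton direction. For indefinite matrices, the direction of most negative curvature replaces Newton's.

People's results differ, so test both options with the same initial guesses. Tally runs finishing within two log-likelihood units of the best either finds, then divide by the gradients spent.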